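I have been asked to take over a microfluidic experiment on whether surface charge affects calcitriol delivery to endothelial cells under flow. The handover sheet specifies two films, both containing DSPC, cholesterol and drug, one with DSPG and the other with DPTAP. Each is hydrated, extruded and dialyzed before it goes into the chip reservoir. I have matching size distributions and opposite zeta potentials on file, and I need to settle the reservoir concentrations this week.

Before calculating anything, I need to reconsider the DSPC. With either charge, it will probably leave me about 2% of the calcitriol, so I would be comparing two nearly empty carriers. I will rebuild both around unsaturated DOPC and budget for about 60%. Size and zeta potential should hardly move, which also means the readings on file cannot vouch for drug content. Support for those percentages is narrow, so I will run reversed-phase chromatography on samples taken before extrusion and after dialysis, then fill each reservoir according to its batch's measured concentration.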